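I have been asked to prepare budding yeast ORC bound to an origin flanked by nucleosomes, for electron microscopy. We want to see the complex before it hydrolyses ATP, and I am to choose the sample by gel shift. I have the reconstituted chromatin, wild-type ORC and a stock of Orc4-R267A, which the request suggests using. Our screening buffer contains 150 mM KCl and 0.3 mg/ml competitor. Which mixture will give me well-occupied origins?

I need binding preserved, so I will start with wild type plus ATPγS, which binds about as well as with ATP. R267A looks fine in mild footprinting, but at our stringency it misses the roughly sevenfold ATP enhancement and could leave my origins mostly empty.

That expectation comes from one origin, so I should check it on chromatin. I will run both proteins below saturation with ATP, ATPγS and apyrase-pretreated nucleotide-free buffer, then compare shifted/(shifted + free). Because ATPγS is slowly hydrolysed, I will also measure turnover across my preparation time.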